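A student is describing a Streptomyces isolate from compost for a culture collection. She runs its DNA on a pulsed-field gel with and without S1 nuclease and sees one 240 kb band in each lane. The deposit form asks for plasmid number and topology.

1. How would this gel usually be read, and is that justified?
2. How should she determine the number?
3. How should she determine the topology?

1. The usual reading is one linear plasmid, but that count is only a minimum. A circle of similar size can remain in the untreated well and merge with the visible band after S1.
2. She should design replicon-specific probes from a genome assembly and blot both lanes, including their wells. A retained circle appears in the untreated well and the treated band. A migrating plasmid appears in both bands.
3. Some circles migrate untreated, so she should cut once, well away from putative ends. Circles give one full-length fragment, and linear plasmids give two shorter ones.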